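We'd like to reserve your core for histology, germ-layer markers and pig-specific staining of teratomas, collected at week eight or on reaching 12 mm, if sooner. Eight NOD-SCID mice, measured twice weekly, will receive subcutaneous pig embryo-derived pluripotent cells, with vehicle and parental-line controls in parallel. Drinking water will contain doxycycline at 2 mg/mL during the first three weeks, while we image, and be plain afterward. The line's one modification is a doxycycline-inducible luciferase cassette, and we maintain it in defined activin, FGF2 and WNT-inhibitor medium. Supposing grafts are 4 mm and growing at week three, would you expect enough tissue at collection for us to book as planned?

A roughly spherical graft 4 mm across holds about 30 cubic millimetres of tissue, and one at 12 mm holds about 900. Even the smaller would yield many paraffin sections, enough for routine histology, markers of three germ layers and a pig-specific stain. The booking therefore needs the grafts to persist, with further growth providing a margin.

Suppose they are large at collection. Could the size mislead? Fluid-filled cysts, host stroma or undifferentiated cells can all make a mass. However, the vehicle controls address a reaction to injection, and the requested stains will distinguish pig from mouse tissue and a teratoma from a poorly differentiated growth. Those possibilities are reasons to do the histology. Residual injection material is also a poor explanation for a nodule still enlarging at three weeks.

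Now suppose little remains at week eight. What could have reversed the growth? The one scheduled change is withdrawal of doxycycline. That would matter if the drug sustained reprogramming or survival genes, since early growth would then predict little about growth on plain water. Here the cells are embryo-derived, their maintenance medium does not rely on doxycycline, and the only inducible gene is luciferase. Withdrawal should simply turn off the reporter after imaging has finished. The parental line provides a comparison without the cassette.

Could losing activin, FGF2 and WNT inhibition cause a late collapse? That support ends at injection, so grafts growing three weeks later have already managed without it, and its removal favours the differentiation you want. Rejection is unlikely to emerge late in NOD-SCID mice, which lack functional T and B cells, although an individual graft may still stall.

Faster growth would only bring collection forward. Reaching 12 mm by week eight takes about one volume doubling a week, twice-weekly measurements should catch grafts that get there sooner, and embedded tissue keeps until its slot.

Yes, with grafts at 4 mm and growing, I would expect enough tissue. Go ahead and book as planned.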